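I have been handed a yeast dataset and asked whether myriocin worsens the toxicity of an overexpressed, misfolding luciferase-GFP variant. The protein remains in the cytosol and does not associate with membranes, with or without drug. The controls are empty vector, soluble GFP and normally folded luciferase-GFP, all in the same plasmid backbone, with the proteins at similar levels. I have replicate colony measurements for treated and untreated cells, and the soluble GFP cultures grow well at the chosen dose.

Do these controls suit the question? Sphingolipid inhibition causes trouble for interpretation when the overexpressed protein is sent to a membrane. Under those conditions, even harmless GFP with a plasma membrane anchor can form puncta and hurt growth, while soluble GFP shows nothing. A claim of specificity then needs an inert control at the same membrane.

This luciferase is cytosolic under both conditions and does not bind membranes. It places no comparable load on membrane trafficking, and the folded version and soluble GFP already share its compartment and abundance. The existing controls are appropriate, so I can analyze the data as they are.

For every construct and replicate, I will divide growth on myriocin by growth without it. I will then compare the misfolding variant's ratio with that of folded luciferase, using GFP and empty vector to show the drug's background cost. If the variant's ratio is reliably lower, I will report that myriocin enhances its toxicity. If the ratios agree within their uncertainty, I will report no detectable enhancement at this dose.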